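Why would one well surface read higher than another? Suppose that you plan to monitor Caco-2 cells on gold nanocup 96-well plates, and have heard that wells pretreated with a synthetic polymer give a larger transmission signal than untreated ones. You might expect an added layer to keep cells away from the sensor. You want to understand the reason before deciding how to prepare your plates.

The effect occurs with polyethyleneimine (PEI). Caco-2 cells attach better to it, for at least 48 hours, and give a stronger signal than on bare gold, poly-L-lysine or collagen IV, with all coats at 100 µg/mL. Leaving the gold exposed therefore doesn't secure the best reading.

The likely reason for the larger signal is that more cell material ends up near the metal, but that is unproven. Why attachment improves is also unsettled. PEI's positive charge may draw cells in, or the coat may help the surface wet.

You can use the coat without resolving this. Incubate wells and blanks with 50 µL of 100 µg/mL PEI for two hours at 37°C, and rinse twice with sterile water to remove toxic free PEI. If the signal is weak, look at your cell count before adding polymer. Wells with 10,000 cells read sparsely, so seed 20,000.

Because labs report differing results, put triplicate bare-gold wells on your first plate and compare blank-corrected signal, coverage and viability for two days. Standardise on PEI if the first two improve and the cells remain healthy.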